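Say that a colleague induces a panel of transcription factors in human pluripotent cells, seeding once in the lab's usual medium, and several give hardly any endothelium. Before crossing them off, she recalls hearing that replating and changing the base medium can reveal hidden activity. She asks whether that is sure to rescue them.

No, rescue isn't assured for an untested factor. Day 2 replating does raise SOX17-driven VE-cadherin in H9 cells roughly tenfold, and replacing LaSR basal with plain DMEM/F12 about triples ETV2 conversion. Her single condition therefore cannot justify rejection.

She should compare LaSR basal, mTeSR and DMEM/F12, each with and without replating, including uninduced controls. On day 5, she should count cells and read VE-cadherin, CD34 and CD31 individually. For persistent failures, she should try other densities, longer induction and FGF2, then cross off those that remain low despite confirmed expression.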